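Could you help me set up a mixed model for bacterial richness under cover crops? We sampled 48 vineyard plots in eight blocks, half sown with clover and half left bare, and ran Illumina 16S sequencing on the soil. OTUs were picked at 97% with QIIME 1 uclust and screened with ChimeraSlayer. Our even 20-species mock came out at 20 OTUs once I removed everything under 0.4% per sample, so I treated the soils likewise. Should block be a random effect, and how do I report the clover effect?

Rebuild the OTU table without the 0.4% cutoff before fitting anything. Your mock species each sit near 5% and survive it easily, but most soil taxa are far rarer, so you may have deleted the organisms that respond to clover.

Remove PhiX and other non-16S reads before clustering. Discard OTUs with one or two reads overall, then provisionally those below 0.005% of all reads. With treatments hidden, tabulate what each soil retains at cutoffs on either side, and go lower if credible OTUs abundant in a few plots disappear.

Expect the mock to be several-fold too rich again, since uclust can leave hundreds of spurious OTUs. Compare segments of the extras with the mock references. Mosaics are missed chimeras, while matches to your soils suggest contamination. If the excess is that large, reprocess everything with UPARSE, mothur or a denoiser.

Then rarefy to equal depth and fit richness ~ treatment + (1 | block). Report the clover effect as a relative difference with its confidence interval, and say whether it holds across cutoffs.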